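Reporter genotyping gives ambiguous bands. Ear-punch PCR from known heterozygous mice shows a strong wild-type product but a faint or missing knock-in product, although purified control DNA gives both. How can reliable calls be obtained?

The likeliest cause is that crude ear lysate handicaps the knock-in product, which is often longer or more GC-rich, so the wild-type product outcompetes it. Run the two alleles in separate reactions, using 1 µl of lysate diluted 1:10 in each 20 to 25 µl reaction.

To find the cause in one run, test two known heterozygotes with the knock-in primers alone, using neat, 1:5 and 1:20 lysate. Include purified control DNA with and without added lysate. Improvement on dilution, or suppression of the control by lysate, indicates inhibitors. A good band from neat lysate once the wild-type primer is removed indicates competition. If the spiked control works but all the lysates fail, the DNA is probably too scarce or fragmented.

For inhibition or poor yield, digest one small punch in 75 µl of 25 mM NaOH with 0.2 mM EDTA at 95 °C for 30 minutes, then neutralise with 75 µl of 40 mM Tris-HCl. If you use proteinase K, inactivate it at 95 °C for ten minutes, since carryover digests the polymerase. Use an inhibitor-tolerant hot-start mix for about 35 cycles, and choose the annealing temperature with a 55 to 65 °C gradient on real lysate. For a GC-rich target, add 3 to 5% DMSO or 1 M betaine.

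If you need a single tube, try 0.5 µM knock-in primer against 0.1 to 0.2 µM wild-type primer, keeping the common primer at 0.5 µM. If the knock-in product exceeds about 500 bp, the most durable fix is to redesign across the insertion junction for 150 to 300 bp, as short targets tolerate fragmented DNA. Column purification or a commercial probe-based assay is the fallback.

Include heterozygous, wild-type and no-template controls every time, with the mouse controls extracted alongside the samples. Only call an animal wild type when the heterozygous lysate gives a clear knock-in band, and retest recent wild-type calls before culling or breeding.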